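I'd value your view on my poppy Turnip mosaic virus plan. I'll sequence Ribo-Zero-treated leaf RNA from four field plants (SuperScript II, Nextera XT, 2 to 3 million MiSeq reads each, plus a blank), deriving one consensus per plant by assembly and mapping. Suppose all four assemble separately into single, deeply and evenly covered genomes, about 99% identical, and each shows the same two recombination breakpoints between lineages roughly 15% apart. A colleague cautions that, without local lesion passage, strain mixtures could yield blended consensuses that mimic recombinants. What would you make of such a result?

Let's draw what a mixture would have to do. We put two lineages, 15% apart, into one plant. They differ at about one base in seven, so nearly every read identifies its parent. At comparable abundance, we would expect split or branching assemblies and abundant intermediate-frequency variants. If one dominates, we simply recover its consensus. To get a false recombinant, dominance must flip at one position and flip back at another, and do so at the same places in four plants while coverage stays even. That is very hard to arrange, especially without virus-specific amplicons to favour different strains in different regions.

Could SuperScript II or library PCR create the junctions by switching templates? Both can make chimeras, but these are normally a small, scattered minority of reads. They would have to become the majority at the same two sites in four separate libraries, which is similarly implausible.

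We can confirm this from the data we would already have. Reads and pairs should span each junction, carrying one lineage's markers on one side and the other's beyond it, with few parental alternatives. A clean blank would also argue against shared contamination.

We should read this as a real recombinant lineage dominating all four plants, with the shared breakpoints and 99% identity pointing to inheritance from a common ancestor. Low-level coinfection remains possible but would not undermine that reading, and local lesion passage is unnecessary for it. The result does not tell us that the recombination arose in poppy or in this field.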